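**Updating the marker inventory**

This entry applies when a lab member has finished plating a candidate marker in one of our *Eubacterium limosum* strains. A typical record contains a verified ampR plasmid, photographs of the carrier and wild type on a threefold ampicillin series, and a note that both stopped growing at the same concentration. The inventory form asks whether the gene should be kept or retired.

1. Leave the verdict open, because failure on ampicillin agar does not rule out other conditions.
2. Plate both strains on 5, 10, 15, 20, 25 and 35 µg/ml carbenicillin. Expect selection around 15–25, which threefold steps can miss. This guidance comes from one strain, so remeasure it.
3. Titrate both antibiotics in broth from 0.5 µg/ml upward, since ampicillin protection can appear in liquid alone.
4. Record where only the carrier grows for each drug and medium. Retire the gene only if all four fail, because one working combination can be useful.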